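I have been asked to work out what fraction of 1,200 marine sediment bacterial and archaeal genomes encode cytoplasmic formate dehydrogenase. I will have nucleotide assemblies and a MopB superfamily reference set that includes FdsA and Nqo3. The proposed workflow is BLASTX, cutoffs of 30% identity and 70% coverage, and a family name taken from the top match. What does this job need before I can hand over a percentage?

Each row in my results will come from scoring a translated stretch of DNA against the references and keeping the winner. That tells me what the sequence most resembles overall. It does not tell me whether the metal ligand is there.

In searches like mine, apparent complex I Nqo3/NuoG subunits can end up counted as formate dehydrogenase, even with Nqo3 available as a match. Their shared fold and iron-sulfur domains might be why. The evidence is too thin to give me an error rate, so I need to look at my own sequences.

I will run the search with the proposed cutoffs and make my own translations, since deposited annotations can truncate selenoproteins. Then I will align every hit with the references. It is tempting to inspect only those near the cutoff, but that would mean trusting the score for something it cannot guarantee. A script can read the whole alignment column just as easily.

Anything incomplete between the N-terminal iron-sulfur cluster and the ligand goes into an unresolved file. For the rest, I will count cysteine and selenocysteine at the ligand position, treating an in-frame UGA there as candidate selenocysteine.

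If almost everything has the ligand, I can discard the exceptions and move on. If many hits have neither residue, I will pull the flanking genes for a few dozen. Formate dehydrogenase partners or selenocysteine machinery nearby would send me back to my translation and alignment before I rejected those hits. Neighboring nuo genes would mean excluding them, trying a wider range of NuoG references, and counting again. I cannot assume the new references will solve it, so the rerun gets the same inspection.

I will hand over the percentage of genomes with at least one ligand-bearing formate dehydrogenase hit, and list the unresolved cases separately.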